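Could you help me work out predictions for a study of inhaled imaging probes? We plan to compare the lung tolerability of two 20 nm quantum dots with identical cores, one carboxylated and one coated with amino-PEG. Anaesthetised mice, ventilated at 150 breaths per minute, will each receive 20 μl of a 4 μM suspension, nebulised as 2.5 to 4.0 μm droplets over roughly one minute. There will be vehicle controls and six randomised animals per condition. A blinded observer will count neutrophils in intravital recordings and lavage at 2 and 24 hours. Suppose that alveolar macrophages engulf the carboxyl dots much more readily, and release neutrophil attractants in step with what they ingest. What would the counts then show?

A dot begins its journey inside a droplet over a hundred times its own diameter. During nebulisation and inhalation, its landing site is set by droplet size and ventilation. Coating could alter the delivered dose through aggregation or sticking in the nebuliser, but mimicking a large uptake difference would require substantial selective loss. With both suspensions dilute, droplet sizes matched and delivery lasting only a minute, that is unlikely.

After landing, the dot meets surfactant and proteins, which adsorb over minutes and might mask its coating. However, PEG resists adsorption, and the supposed uptake difference means that macrophages still distinguish the surfaces. A carboxyl dot is therefore soon engulfed, prompting attractant release, while an amino-PEG dot tends to linger outside cells. Neutrophils first arrest in nearby capillaries, then cross into the airspaces over the following hours.

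The counts should thus be highest with carboxyl dots, with amino-PEG dots near or modestly above vehicle. At 2 hours, the difference should be clearest in intravital recordings, with a smaller lavage rise because many recruited cells have yet to cross. By 24 hours, lavage should show a clear carboxyl excess, even if vascular counts are subsiding. By this measure, amino-PEG dots would be better tolerated.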